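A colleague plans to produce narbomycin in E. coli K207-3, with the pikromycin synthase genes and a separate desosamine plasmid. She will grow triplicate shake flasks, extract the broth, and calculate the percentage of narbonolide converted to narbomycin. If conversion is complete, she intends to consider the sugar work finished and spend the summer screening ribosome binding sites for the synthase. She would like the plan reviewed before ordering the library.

The plan needs a strain without the sugar genes before it can justify that library. Adding the desosamine operon can reduce molar polyketide output about 30-fold while leaving no detectable narbonolide. Her percentage would look perfect even with most of the output gone. I recommend this sequence.

1. Give the same synthase strain either the sugar plasmid or its empty vector. Grow both together, with matching antibiotics, medium, induction and harvest time.

2. Quantify narbomycin and narbonolide using a separate standard for each. Check extraction recovery and record cell density, so that poor extraction or growth is not overlooked.

3. Divide each mass concentration by the compound's molar mass, and add the two values for each culture. Compare these totals between strains. This comparison should decide how she spends the summer.

4. If both totals are tiny, fix the synthase and repeat. If the control makes the wrong ring, repair ring closure first, since that fault precedes sugar attachment.

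5. If the totals are substantial and close, there is little to recover. She should order the library if conversion is complete, or improve sugar supply and transfer if narbonolide remains.

6. If the sugar strain falls far behind, inactivate rmlC, wecD, wecE, vioA and vioB, whatever the conversion. These genes serve host pathways that draw on the same TDP-sugar precursor as desosamine. Removing them raises titre more than tenfold, to around a third of the molar output without the operon. Improved sugar supply may be the reason, but neither the gap nor the recovery proves that.

7. Leave operon copy number alone, because lowering it to ease expression burden reduces titre.

8. Grow the deletion strain beside its parent, and compare absolute narbomycin titres, since both may show full conversion. If the titre rises, adopt that strain before starting any synthase screen.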